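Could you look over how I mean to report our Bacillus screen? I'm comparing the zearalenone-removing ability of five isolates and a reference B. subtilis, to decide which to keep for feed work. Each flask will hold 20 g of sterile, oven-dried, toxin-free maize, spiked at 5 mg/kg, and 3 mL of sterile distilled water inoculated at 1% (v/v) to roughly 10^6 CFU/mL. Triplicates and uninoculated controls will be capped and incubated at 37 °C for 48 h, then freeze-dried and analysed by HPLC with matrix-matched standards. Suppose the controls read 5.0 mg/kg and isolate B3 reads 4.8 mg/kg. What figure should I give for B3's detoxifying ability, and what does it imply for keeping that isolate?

The arithmetic gives me 0.2 out of 5.0 mg/kg, or 4% removal, which is probably within extraction and HPLC scatter. But reading that as ability assumes that B3 was active.

Removal assays in broth or moist fermentations rely on available water. Here, 3 mL added to 20 g of oven-dried maize gives only 13% moisture, about that of safely stored grain. I'd roughly estimate a water activity of 0.6 to 0.7, whereas Bacillus needs above about 0.9. The starch will soak up the inoculum, and capping only preserves that dryness. Without growth, roughly 10^5 cells per gram will do very little degrading or binding. I'd expect all six strains, including the reference, to read close to the controls.

So I would give no figure for B3's detoxifying ability and wouldn't discard it. If these flasks are run, I'd report "4% apparent removal at 13% moisture, under conditions unsuitable for growth." Better, I'd change the plan to about 20 to 30 mL of water per 20 g of maize, allow air exchange, and confirm growth with viable counts at 0 and 48 h before ranking the isolates.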